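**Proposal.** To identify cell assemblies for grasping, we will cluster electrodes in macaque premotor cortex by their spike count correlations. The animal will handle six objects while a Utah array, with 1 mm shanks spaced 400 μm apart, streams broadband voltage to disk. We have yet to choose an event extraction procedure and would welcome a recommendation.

**Review.** Clustering will group any channels that register the same events, whatever their origin. Instruments exposed to one background tend to give false alarms in unison, which a similarity measure reads as a relationship. A patch of electrodes riding on common voltage fluctuations could thus acquire inflated correlations and be reported as an assembly.

Median subtraction removes only what the whole array shares. The remainder can produce many simultaneous crossings at your spacing without spoiling the waveforms. Please specify cross-channel ZCA whitening ahead of detection, in two passes. The first serves to find events exceeding 3σ. The second uses a covariance calculated without those events, and is applied to all samples. Begin with negative crossings at 6σ, and reject deflections beyond 20σ. Before clustering, verify that rates are preserved and that coincidences within ±0.5 ms are near chance.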